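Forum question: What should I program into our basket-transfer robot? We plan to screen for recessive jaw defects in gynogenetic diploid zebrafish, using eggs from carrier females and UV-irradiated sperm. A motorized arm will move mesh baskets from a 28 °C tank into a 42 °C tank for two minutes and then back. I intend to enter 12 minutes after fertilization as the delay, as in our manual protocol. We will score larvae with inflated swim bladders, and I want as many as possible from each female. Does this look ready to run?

Best answer: Your 12-minute delay misses a brief peak in heat tolerance at 18 minutes. That peak applies whether an arm or a hand moves the basket, provided the eggs get the same temperatures for the same time. Among gynogenetic diploids that look normal at one day, expect roughly six in ten to inflate a swim bladder after an 18-minute start, versus four in ten after a start at 12 or 24.

Those fractions leave out everything lost earlier, so they don't prove you will get more larvae per female. Fewer embryos might reach the one-day sort.

Fertilize in vitro and start the robot's clock at activation. Fix and stain some unshocked eggs at two-minute intervals to locate the end of pronuclear fusion, which roughly coincides with the peak. Then divide several clutches evenly among delays of 12, 16, 18, 20, 22 and 24 minutes. For each delay, divide the diploid larvae with swim bladders by all eggs loaded. Program 18, or a neighboring delay, if it wins on that number. Otherwise leave the robot at 12.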